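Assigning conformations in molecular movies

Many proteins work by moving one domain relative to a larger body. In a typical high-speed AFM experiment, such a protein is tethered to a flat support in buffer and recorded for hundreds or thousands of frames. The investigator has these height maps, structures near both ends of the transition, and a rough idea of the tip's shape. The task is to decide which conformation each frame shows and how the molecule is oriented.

It is tempting to choose the static simulated image that correlates best with each frame. However, the molecule moves between scan lines, leaving ragged edges that can dominate a whole-image score. Wrong states can win even when the tip is known and tilt is restricted. The remedy is to put that motion into training images.

1. Run molecular dynamics from points along the transition. Cluster the snapshots, aiming for RMSD below 2 Å within states and above 3 Å between them. Keep thousands of snapshots.

2. Render clean images at the experimental pixel size, varying position, plausible orientation, tip radius (1–3 nm) and half-angle (5–30°).

3. Build a distorted partner for each, drawing a new Gaussian displacement from the initial pose for every line. Begin with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, capped at 1.2 nm, 5° and 10°. Add 0–0.3 nm of white noise.

4. Tune this jitter to span the raggedness of the real frames. This matters most, so be generous: a network tolerates milder distortion than it learned, but may mislabel about half of much rougher frames.

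5. Min–max scale the images and train a vision transformer with a classifier and denoising decoder. Minimize cross-entropy plus 100 times the mean squared error against the clean image. Allow at least a million images and a few GPU-days.

6. Zero the background of real frames, center, crop and classify them. Only then fit the assigned state's central structure to the denoised image for orientation.

Test on distorted images from held-out trajectories and merge confused states. Simulated accuracy is probably optimistic and experimental support is thin, so check for preserved shape, attention on the moving domain, plausible tilts and agreement with independent population estimates. High entropy, −Σp ln p over state probabilities, may indicate an unsampled conformation, while distortion across the domain can cause confident errors. Each new protein needs retraining, and neither tip-induced deformation nor conformational change within a frame is modeled.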